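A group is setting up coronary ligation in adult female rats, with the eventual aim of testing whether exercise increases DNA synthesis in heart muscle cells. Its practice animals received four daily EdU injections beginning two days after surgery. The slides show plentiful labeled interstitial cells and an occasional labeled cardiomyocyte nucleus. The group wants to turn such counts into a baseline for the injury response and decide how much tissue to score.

Let r(t) be the fraction of cardiomyocyte nuclei newly labeled by a dose on day t. EdU disappears quickly, so, ignoring division and cell loss, four doses starting on day s give

p(s) ≈ r(s) + r(s+1) + r(s+2) + r(s+3).

Replication after that window contributes nothing. A small early p therefore cannot establish a weak response, and interstitial labeling only confirms delivery. In permanently ligated adult male FVB/NJ mice, p peaks around days 12–15, near 0.5% at the border and 2% in the infarct. First-week values are about tenfold lower or worse.

That timing is approximate and may not transfer to rats, so vary s. Start separate cohorts on days 2, 6, 10, 14 and 18, holding the dose constant and harvesting two days after the last injection. Identify nuclei with a rat-matched Tnnt2 intronic probe, estimate p = k/N per zone from k positives among N cardiomyocyte nuclei, and choose the highest window.

Rare counts have relative error near 1/√k, so 20% precision requires N ≈ 25/p. Replicate across rats, and retain neighboring windows when testing exercise, which could shift the peak.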